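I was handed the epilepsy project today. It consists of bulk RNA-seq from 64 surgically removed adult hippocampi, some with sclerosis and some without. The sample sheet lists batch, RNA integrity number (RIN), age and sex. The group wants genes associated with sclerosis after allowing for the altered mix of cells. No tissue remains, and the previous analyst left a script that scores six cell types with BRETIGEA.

Before fitting anything, I must decide which of those six scores measure something. The script will produce a column whether or not its markers share a signal. In aged cortex, oligodendrocyte progenitor (OPC) markers barely move together and give erratic estimates, so I expect to keep five types. Younger hippocampus could behave differently, which means I need to test that expectation.

I'll take 100 top markers per type, a convenient number, and find their median pairwise Pearson correlation across patients. As loose guides, a value near 0.1 counts against a type, and 0.4 or more looks usable.

Next I'll make 100 random draws of 50 markers from each top 500, or 25 from the top 250 for OPCs, estimate composition each time, and correlate the runs. A type with both incoherent markers and shifting estimates goes out. Correlating a score with its own markers would be circular, and nested lists would agree partly because they share genes, so neither shortcut will do.

For the survivors I'll compute BRETIGEA's SVD scores. Assuming only OPCs fail, I'll fit this to expression with no earlier covariate correction:

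`~ sclerosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`

If I switch to fractions that total one, I'll leave a type out as the reference.

Sclerotic tissue ought to score lower for neurons and higher for astrocytes, so I'll check that, remembering that scores cannot give absolute cell loss. I'll also run the model without cell scores, where I expect inflated neuronal decreases and glial increases, with opposite changes hidden.

My report needs two limits. I don't know how much an OPC term would distort the results, though I can refit with it to see what moves. Also, assigning a change to one cell type would require sclerosis-by-abundance interactions on linear-scale expression, followed by independent replication.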